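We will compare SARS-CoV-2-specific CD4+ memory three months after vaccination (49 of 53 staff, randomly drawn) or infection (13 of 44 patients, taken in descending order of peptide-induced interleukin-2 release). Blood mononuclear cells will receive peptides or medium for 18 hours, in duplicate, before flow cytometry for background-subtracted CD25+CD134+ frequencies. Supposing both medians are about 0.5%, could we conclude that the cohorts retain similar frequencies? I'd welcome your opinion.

No. Matching medians of about 0.5% would not show that the cohorts retain similar frequencies. They would more likely mean that the typical infected patient has a lower frequency than the typical vaccinee.

The difficulty is how the participants are chosen. The 49 staff are a random draw covering nearly their whole cohort, so their median should represent it well. The 13 patients are the top 30% or so of their cohort for peptide-induced interleukin-2 release. That ranking would matter little if it were unrelated to the outcome, but interleukin-2 in such an assay comes largely from antigen-specific CD4+ T cells, much the same population that raises CD25 and CD134 after stimulation. Choosing high producers therefore enriches for high frequencies, and it does so in only one arm.

The distortion could be large. The median selected patient ranks seventh of 44 for interleukin-2, at roughly the 85th percentile. The two assays will not agree perfectly, so that patient's expected rank by flow cytometry is somewhat less extreme, but it should still be well above the middle. Because specific T-cell frequencies commonly differ severalfold between people, the median for all 44 could be substantially below 0.5%. How far below cannot be calculated from these 13 alone. Duplicate wells and background subtraction improve each person's measurement, but they cannot recover the responses of the 31 who were left out.

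I would run the flow assay on all 44 patients or, if resources are limited, on a random sample drawn without regard to interleukin-2. Then report the ratio of cohort medians with a confidence interval, judged against a margin of similarity chosen beforehand. As designed, the result would support only the statement that the strongest interleukin-2 responders after infection have a median frequency close to that of unselected vaccinees.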